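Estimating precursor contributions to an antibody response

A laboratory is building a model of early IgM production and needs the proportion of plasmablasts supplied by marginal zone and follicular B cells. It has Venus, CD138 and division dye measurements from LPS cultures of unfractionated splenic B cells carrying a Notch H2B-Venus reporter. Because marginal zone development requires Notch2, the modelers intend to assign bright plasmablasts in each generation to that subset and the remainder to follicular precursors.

A plasmablast's fluorescence is the outcome of its founder's reporter content, subsequent synthesis, partition at mitosis and protein removal. Matching generations accounts only for partition. Founder content is already ambiguous, since about one marginal zone cell in two is dim despite strong Hes1 expression, and these cells seem especially prepared to differentiate. Moreover, reporter-low cells grow commoner with increasing CD138 inside a generation. The proposed rule is thus likely to credit marginal zone progeny to follicular precursors.

The existing files can expose the difficulty. For each division peak, tabulate the Venus-low share in CD138-negative, intermediate and high cells. A rising share warns against using brightness as an ancestry label.

Obtain the model parameter by sorting the subsets on CD21 and CD23 from congenically distinct donors, mixing them at their natural ratio, and counting plasmablasts by congenic marker.

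Any reporter decay term needs separate calibration, as the evidence is correlative and limited to one line. Culture bright and dim founders separately and divide their background-corrected signal by F0/2^n, where F0 is initial signal and n is division number. While the prediction exceeds background, ratios below one suggest loss beyond dilution.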